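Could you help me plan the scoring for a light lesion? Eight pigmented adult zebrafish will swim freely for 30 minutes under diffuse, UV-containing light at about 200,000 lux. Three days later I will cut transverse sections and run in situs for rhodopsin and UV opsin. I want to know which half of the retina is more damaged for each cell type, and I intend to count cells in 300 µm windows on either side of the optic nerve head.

This exposure produces a narrow central band of rod damage, and your windows would sample it from a landmark that lies in the ventral half. They show rod loss only dorsally. Yet from the midpoint of the retinal arc, the lesion runs about three times farther ventrally than dorsally, sparing the far ventral retina. The likely explanation is that most of the band sits between nerve and midpoint.

Since your question concerns halves, change the divider. Trace the retina from margin to margin and mark the point at half that length. On the rhodopsin sections, place borders around the stretch where signal is reduced by at least 50%. Measure how far it reaches on each side of your mark, divide each distance by the half arc, and multiply by 100. These percentages describe the extent of damage and do not give the fraction of rods killed.

UV cones have a much broader lesion that reads as mainly dorsal either way. Outline it separately, and report both cell types from the arc midpoint.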